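When intraperitoneal lactic acid is used to depress intracranial self-stimulation for analgesic testing, one concentration can affect the sexes differently. In young Fischer 344 rats, 1.8% lowers maximal response rate (Rmax) in females but not males, although their baselines look alike. Males show a similar drop at 5.4%, though less might suffice. A shared low concentration can therefore leave males with little or no drop in Rmax for a drug to reverse. A shared high one risks harming females and spoiling later tests: limited evidence suggests that one 5.4% injection can nearly abolish their responding, without full recovery in two weeks.

Results differ between labs, so check the sex difference in your own animals. The same cheap pilot is sensible for other strains, ages or behaviors.

Females may be more susceptible to behavioral depression from inflammation, or the sexes may express similar pain differently. In Fischer 344 rats, 1.8% raises the frequency needed for half-maximal responding (EF50) in males but not consistently in females. Matching Rmax therefore may not match the whole effect, and need not mean equal pain.

Start with stable baselines. One workable criterion is that Rmax and EF50 stay within 15% of their means for five sessions. Give a few trained rats of each sex saline, 0.9% and then 1.8% acid at 1 ml/kg on separate days, recording both measures before and after injection. Increase in small steps only if needed, and avoid 5.4% in Fischer 344 females. Compare each new baseline with the original, because within-session changes hide lasting depression.

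If one concentration gives similar, partial, reversible depression in both sexes, use it for both. Otherwise, one approach is to choose a concentration for each sex that gives a similar drop in Rmax. Then analyze the sexes separately, since a difference in drug effect could reflect either sex or stimulus strength. For a positive control, ketoprofen at 3 mg/kg subcutaneously, 30 minutes before acid, counters the drop in Rmax in both sexes.

Identical, tolerable concentrations remain right when you are asking whether the sexes differ in acid sensitivity, because matching the effect would erase the answer. For analgesic testing, pilot ascending concentrations in each sex, choose by behavioral effect, and confirm that every rat returns to its original baseline before retesting.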